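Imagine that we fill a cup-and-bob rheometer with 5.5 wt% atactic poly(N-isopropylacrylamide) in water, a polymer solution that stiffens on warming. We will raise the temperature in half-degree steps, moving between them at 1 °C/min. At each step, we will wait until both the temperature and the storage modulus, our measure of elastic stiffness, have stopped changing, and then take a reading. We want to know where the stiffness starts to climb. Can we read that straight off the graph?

Yes, we can. Some of you will have paused at that 1 °C/min, so let us recall when it matters. If you measure this solution in a cup and bob while heating continuously at 1–2 °C/min, the upturn comes at a lower recorded temperature than on a slow ramp. Correcting downward for a supposedly lagging sample then makes matters worse. Findings vary from lab to lab, which is why you would compare speeds on your own equipment before trusting such a ramp.

But when do we take our readings? We take them after everything has settled. The 1 °C/min only describes the journey between measurements. Each point is an equilibrated measurement at constant temperature, so there is no heating-rate error to remove.

Plot the modulus against the hold temperature. Find the last point on the baseline and the first point of the sustained rise. Those two temperatures bracket the onset of stiffening to half a degree, and we report that interval just as it stands.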